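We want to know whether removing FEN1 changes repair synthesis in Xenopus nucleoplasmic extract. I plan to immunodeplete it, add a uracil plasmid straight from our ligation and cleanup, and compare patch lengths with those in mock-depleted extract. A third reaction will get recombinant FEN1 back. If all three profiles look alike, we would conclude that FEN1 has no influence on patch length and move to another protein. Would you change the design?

I would add negatively supercoiled plasmid. Your ligated substrate is relaxed, and in egg extract relaxed uracil plasmids can stop at two nucleotides where supercoiled ones mostly give longer patches. If your nucleoplasmic preparation behaves similarly, you could dismiss FEN1 while scarcely sampling the long patches it might affect. Treat half the ligation with gyrase, mock-treat the rest, and verify both on a gel. Match DNA and extract concentrations, and check completion of repair. Run depletion, mock and add-back on both forms, and judge FEN1 separately for each before moving on.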